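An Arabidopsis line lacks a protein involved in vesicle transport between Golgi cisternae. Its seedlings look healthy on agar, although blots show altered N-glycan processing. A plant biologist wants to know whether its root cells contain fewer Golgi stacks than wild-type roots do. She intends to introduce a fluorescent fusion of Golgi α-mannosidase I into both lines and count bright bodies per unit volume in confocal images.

Each bright body appears because recycling keeps enough fluorescent enzyme in a stack to lift it above background. Suppose enzyme arrives at rate s, moves onward with rate constant k, and is retrieved with probability r. At steady state, the amount per stack, E, satisfies s = k(1 − r)E, so:

E = s/[k(1 − r)].

In this simple model, doubling the fraction that escapes retrieval halves the brightness. Dim stacks then drop below threshold, and the count falls although no stack has disappeared. Tag size does not enter the equation.

She therefore needs a marker whose retention does not depend on the damaged route. She should exclude glycan-processing enzymes and their substrate transporters, and prefer an unrelated Golgi protein already tagged in this line. A golgin is one candidate.

She should transform both genotypes alongside a tolerated control fusion, confirm overlap with mannosidase in wild type, compare total and punctate fluorescence before counting, and check that complementation reverses any difference.

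Healthy-looking yeast ecm9Δ cells also seem intolerant of tagged Golgi enzymes. Whether plants behave similarly is uncertain, but a fusion that fails only in the mutant should be replaced.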